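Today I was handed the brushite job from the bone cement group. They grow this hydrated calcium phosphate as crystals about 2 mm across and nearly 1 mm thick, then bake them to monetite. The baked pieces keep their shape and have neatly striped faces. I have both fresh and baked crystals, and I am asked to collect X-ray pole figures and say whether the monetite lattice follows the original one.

I should grind some fresh crystals to micrometre size, bake that powder beside whole ones, and compare the two. Crushing the baked pieces cannot restore any orientation already lost.

My reason is gypsum. At this size it keeps its outline and grows aligned surface needles, yet its bulk product is essentially random, even in a ventilated oven. Water apparently collects inside, dissolves the parent and deposits new crystals. Fine grains let water out and retain their orientation. Neither stripes nor flat pole figures would therefore settle my question.

I'll sieve below 35 µm, bake, and check conversion against brushite's own theoretical mass loss. Then I'll disperse the powder in absolute ethanol onto carbon-coated grids and take quick electron diffraction patterns across several grains. Single-crystal spots from a porous, formerly single grain would support inheritance. Any rings that develop need indexing, because the beam can make new phases.

Brushite may behave differently from gypsum. I'll still measure the large pieces, and look through a partly converted one for cavities and disordered crystals.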